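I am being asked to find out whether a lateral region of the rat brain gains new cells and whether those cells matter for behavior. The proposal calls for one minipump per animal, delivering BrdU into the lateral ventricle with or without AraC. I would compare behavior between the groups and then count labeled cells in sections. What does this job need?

A rushed report could say "no new cells, no function" when neither claim had been tested. Ventricular BrdU barely labels lateral regions in rats, and ventricular AraC leaves counts about unchanged in the medial amygdala, so I should assume it misses my region too. I will give BrdU systemically to every group. First, a few AraC and vehicle rats on the intended regimen will supply counts from my target and a periventricular positive control. I will interpret behavior only if the target count falls, since a periventricular drop alone does not establish that.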